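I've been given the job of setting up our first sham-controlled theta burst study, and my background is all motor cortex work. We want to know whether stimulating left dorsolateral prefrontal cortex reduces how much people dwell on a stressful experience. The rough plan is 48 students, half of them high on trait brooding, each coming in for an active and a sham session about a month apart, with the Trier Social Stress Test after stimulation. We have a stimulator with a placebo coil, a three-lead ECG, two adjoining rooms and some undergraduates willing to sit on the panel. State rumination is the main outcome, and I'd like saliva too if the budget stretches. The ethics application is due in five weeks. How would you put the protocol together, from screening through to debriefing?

I'd switch to one session each, double-blind, randomising to active or sham within brooding groups. On a second TSST weeks later, rumination may barely exceed resting baseline even in brooders, although heart rate and stress still rise. That could leave stimulation little to reduce, and counterbalancing can't fix it.

1. Recruit from the upper and lower thirds of Ruminative Responses Scale brooding scores. Screen for TMS contraindications, medication, current psychiatric disorder and previous TSST experience.
2. Book afternoon slots, checking sleep, alcohol and caffeine.
3. Find motor threshold, locate F3 with the Beam method, attach the ECG and settle for 20 minutes, the last ten matching the post-stress rest. Give the Brief State Rumination Inventory.
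4. Deliver 600 intermittent theta burst pulses (50 Hz triplets at 5 Hz, 2 seconds on, 8 off) at 80% of active threshold.
5. Rate rumination again, since scores can fall after baseline and hide a rise. Within ten minutes of stimulation, move next door for five minutes each of preparation, speech and arithmetic, with a blinded panel.
6. Measure rumination after 10 and 30 minutes of phone-free sitting, preregistering the first, adjusted for resting baseline, as primary.
7. Collect saliva at baseline and 0, 10, 20 and 40 minutes post-stress. Freeze it until funds allow assays.
8. Record side effects, mood and condition guesses, then debrief fully, including anyone who withdraws.

Your ethics application should cover deception, seizures, fainting and distress. Spending your 96 sessions on 96 people gives 80% power for about 0.6 SD (48 detects only 0.8), so treat brooding moderation as exploratory.

If you must cross over, pilot both visits, checking rumination against both baselines. Change the panel, topic and numbers, debrief after visit two, and prespecify and power a first-visit comparison.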